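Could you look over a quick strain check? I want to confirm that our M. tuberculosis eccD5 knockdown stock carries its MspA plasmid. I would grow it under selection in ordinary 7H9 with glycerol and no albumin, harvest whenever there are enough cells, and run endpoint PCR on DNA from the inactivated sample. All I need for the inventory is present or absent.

Use plasmid-specific primers, with purified plasmid, empty-vector strain DNA and water as controls.

Your medium would matter if you were measuring growth rescue. In albumin-free glycerol 7H9, this knockdown lags even unrepressed, unlike wild type with MspA. The usual zinc or copper is each enough to inhibit it, whereas iron is tolerated, so rescue tests should omit both zinc and copper.

You are harvesting whenever the cells are ready and asking only whether DNA is present. A lag merely postpones that harvest. Go ahead in ordinary 7H9.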